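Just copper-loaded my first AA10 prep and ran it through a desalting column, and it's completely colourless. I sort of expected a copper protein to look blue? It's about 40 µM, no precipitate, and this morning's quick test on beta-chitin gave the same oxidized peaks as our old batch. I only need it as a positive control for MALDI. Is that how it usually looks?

Yes, colourless is exactly how it should look at 40 µM. The intensely blue copper proteins, such as azurin, have a type 1 site in which a cysteine ligand produces very strong absorption. LPMOs have a type 2 site, which absorbs only weakly, with an extinction coefficient of roughly 100 per molar per centimetre. Your sample would therefore have an absorbance of about 0.004 in a 1 cm cuvette, far too little to see. You would need around millimolar protein to notice even a faint tint.

Getting the same oxidized peaks as the old batch is the evidence that matters for a MALDI positive control, so go ahead and use it without any further copper checks.

A few habits will keep it convenient:

1. Keep a working portion at 4 °C and store the rest in small aliquots, the same way as your old batch.
2. Add reductant only to the reaction, after the enzyme and chitin are mixed, since reduced LPMO can damage itself without substrate.
3. Freeze a few portions of the supernatant from this morning's digest. If a later control comes up blank, spotting one will tell you straight away whether the problem lies with the reaction or the MALDI.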